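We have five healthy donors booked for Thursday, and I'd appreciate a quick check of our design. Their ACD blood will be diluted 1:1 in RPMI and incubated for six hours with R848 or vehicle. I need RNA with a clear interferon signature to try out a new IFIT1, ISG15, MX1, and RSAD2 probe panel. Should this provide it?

It should, so proceed. Interferon can go missing in this blood format when the agonist is an oligonucleotide, such as CpG-C or ORN-8L, which may give mainly inflammation instead. Reports on that are mixed, so pilot those reagents if you ever switch. Your R848 is a small molecule and does induce interferon genes under these conditions. Use your normal dose, harvest at six hours, and confirm induction by dividing each gene's normalized expression by its value in the same donor's vehicle well. Expect the four genes to rise together, with inflammatory transcripts rising alongside them.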